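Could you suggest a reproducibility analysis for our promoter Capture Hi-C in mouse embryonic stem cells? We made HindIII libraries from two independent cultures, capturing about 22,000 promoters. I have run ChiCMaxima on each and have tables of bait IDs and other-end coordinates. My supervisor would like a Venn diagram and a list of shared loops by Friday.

Base your shared list on nearby matches. Each library samples ligation products sparsely, so one loop often peaks on different fragments in two good cultures. A Venn diagram of identical pairs will probably show under 10% agreement with ChiCMaxima. GOTHiC might give about half, but its loops would not necessarily be better.

1. Confirm that trans and bait-to-bait contacts were excluded.
2. For every call, find the distance to the closest call for that promoter in the other culture.
3. Plot these distances and pick a tolerance, starting from 20 kb, or about five HindIII fragments.
4. Retain calls supported in both cultures within that tolerance.
5. Give your supervisor exact and tolerant percentages, using each culture's call count as the denominator.

Tolerant agreement may reach 35-40%, or more with deep sequencing, but that guide rests on limited evidence and labs' results are mixed. Check yours by overlaying quantile-normalized, smoothed bait profiles to see whether unmatched calls occupy shared peaks. Describe the matches as contact regions, since 20 kb cannot single out an enhancer.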